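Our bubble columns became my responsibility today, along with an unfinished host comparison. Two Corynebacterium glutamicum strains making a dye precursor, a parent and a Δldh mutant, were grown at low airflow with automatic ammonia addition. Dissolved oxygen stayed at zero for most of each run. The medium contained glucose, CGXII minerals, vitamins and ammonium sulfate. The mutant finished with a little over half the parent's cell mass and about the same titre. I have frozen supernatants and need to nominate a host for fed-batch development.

My first thought is that the mutant cannot recycle NADH fast enough. But I see no urea in this recipe, and a Δldh strain that grows half as well without urea can grow about normally with it. I need to test that before rejecting anything.

Having no impeller changes nothing about the pH loop. Less acid still calls for less ammonia, so the two strains probably received different amounts of nitrogen. I will assay the supernatants for organic acids, amino acids and ammonium, then compare the ammonia records with this estimate, entering acids in mol/L:

Dosed nitrogen (g/L) ≈ 14 × (lactate + acetate + 2 × succinate).

What if plenty of ammonium remains? I still want the urea run. Its breakdown provides CO2 too, possibly helping NAD+ regeneration by way of succinate. The mechanism is unsettled, and I can explore it later with separate, equivalent ammonium and bicarbonate supplements.

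So I need four replicated conditions: each strain with no urea and with 5 g/L, filter-sterilised, leaving the ammonium sulfate unchanged. Should only one column be free for the mutant, it gets urea. I will have acid on hand in case pH drifts upward early. Gas does the mixing here, so I must match spargers, airflow and liquid volume. A zero oxygen reading cannot show that the columns are equivalent.

For the shortlist, I will divide titre by dry biomass at a shared time. The mutant is nearly twice as good by that measure, and its comparable titre reassures me that it is a real contender.

If its growth and sugar uptake catch up without erasing that advantage, both hosts go into fed-batch in the supplemented medium. I will nominate on titre, yield and volumetric productivity, expecting a smaller gap and checking for extra succinate and acetate.

This rescue has little evidence behind it beyond one product and background, and 5 g/L is only a starting dose. I will also try several airflows for our compound.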